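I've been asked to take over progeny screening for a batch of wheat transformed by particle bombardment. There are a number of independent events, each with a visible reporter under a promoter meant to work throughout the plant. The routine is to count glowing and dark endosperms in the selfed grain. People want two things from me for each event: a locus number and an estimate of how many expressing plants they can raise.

What does a glowing endosperm actually tell me? It is good reason to think the embryo inherited the insert, but expression there is a separate question. Silencing of complex inserts might explain why the two sometimes differ, though that is unproven.

For a first budget I can assume nine expressing seedlings per ten positive grains. That figure has a narrow basis, and it hides the fact that many events lose almost nothing while a few lose everything. Even a perfect 3:1 count won't tell me which kind I have.

So I need paired observations for each event. I'll halve a sample of grains, dark ones included, score the endosperm and sprout the embryo end. With a positive in both tissues and b positive only in endosperm, my forecast from N positive grains is N × a/(a+b).

For locus number, I'll compare each tissue separately with 1:1, 3:1 and 15:1, rejecting any ratio whose chi-square exceeds 3.84. Possibly none will fit. Any answer counts expressing loci, each of which could hold several copies. Meanwhile I'll keep several events going and select on seedlings.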